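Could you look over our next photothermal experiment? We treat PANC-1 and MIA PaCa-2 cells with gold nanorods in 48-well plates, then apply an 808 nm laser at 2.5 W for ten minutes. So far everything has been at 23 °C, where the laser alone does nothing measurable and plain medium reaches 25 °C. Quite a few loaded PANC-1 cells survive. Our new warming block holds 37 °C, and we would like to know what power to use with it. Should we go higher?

Plan to go much lower, probably to around 0.5–0.8 W. A 37 °C start can reduce the power that unloaded cells withstand by a factor of roughly three to five, so regard 2.5 W as damaging until you have shown otherwise.

Adding your two-degree rise to 37 °C yields a trivial thermal dose, but that estimate can be badly misleading. The reason is unsettled. The cells may be hotter than the medium you probe, and they will now begin only a few degrees short of the damaging range of 41–45 °C.

1. Put both lines on the block without nanorods, in your usual plates and volume. Give ten minutes at 0, 0.25, 0.5, 0.75, 1 and 1.25 W. This is the decisive step. Keep the lowest settings, because a series beginning at a third of your current power might be harmful throughout.

2. Measure metabolic signal after 24 hours. Subtract the blank, then divide by the blank-subtracted signal of unexposed wells that spent equal time on the block. Count cells and stain for death as well, since a depleted well can contain only healthy-looking cells.

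3. Let the more sensitive line set the power. Go below its first decline and require at least 90% viability across three independent experiments, whatever the significance test says.

4. Establish a nontoxic nanorod concentration without light. Load the cells and rinse away unbound rods.

5. Compare no treatment, laser alone, rods alone and both together. Viability should fall only with both.

Hold off calling PANC-1 resistant, as loaded cells may die more completely when warm, even at reduced power. Report the starting temperature and the power per unit beam area. My suggested range has a narrow evidence base, and your beam and block may shift it, which step 1 will reveal. None of this establishes a safe exposure for tissue.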